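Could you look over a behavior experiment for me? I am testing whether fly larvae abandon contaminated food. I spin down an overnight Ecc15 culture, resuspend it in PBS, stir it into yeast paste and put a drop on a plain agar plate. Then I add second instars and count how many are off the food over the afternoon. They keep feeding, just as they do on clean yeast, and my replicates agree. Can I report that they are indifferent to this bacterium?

Not yet, because the plate is part of the stimulus. Overnight bacteria are in stationary phase and apparently need fresh nutrients before they become repellent. Yeast paste alone is insufficient, so plain agar can erase the response in every replicate.

Spot the same mixture onto LB agar and plain agar side by side, and leave it for 30 minutes at room temperature before adding larvae. Include clean yeast on LB. Count repeatedly for at least 2.5 hours, keeping the plates dark. With heavy contamination, expect most larvae to leave only the contaminated patch on LB.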